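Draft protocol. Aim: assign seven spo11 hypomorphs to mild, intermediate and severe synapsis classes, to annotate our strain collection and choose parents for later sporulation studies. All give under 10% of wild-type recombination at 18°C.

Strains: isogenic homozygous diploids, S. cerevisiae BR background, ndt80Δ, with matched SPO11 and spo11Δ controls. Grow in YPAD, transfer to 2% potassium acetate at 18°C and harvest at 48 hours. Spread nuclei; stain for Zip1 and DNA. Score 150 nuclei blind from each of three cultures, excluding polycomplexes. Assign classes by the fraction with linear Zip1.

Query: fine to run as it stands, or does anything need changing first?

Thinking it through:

What are these classes meant to describe? They should reflect each allele's synapsis defect and help predict its behaviour in sporulation. What gets recorded is linear Zip1 after two days in cells that cannot leave prophase.

Could polycomplexes inflate the score? They are excluded, and spo11Δ shows the background. Is sampling weak? No, 450 nuclei scored blind should resolve large differences. Is 48 hours too early? BR meiosis is slow at 18°C, but the SPO11 control will show whether the cultures reached pachytene.

Is ndt80Δ just a neutral way to collect nuclei? I doubt it for these alleles. Ndt80 helps close the period in which Spo11 makes breaks. Synapsis also turns down break formation locally. Without Ndt80, unsynapsed chromosomes can keep receiving breaks. A weak Spo11 therefore gets extra time to build up enough initiation sites. In an NDT80 cell, few breaks mean little checkpoint delay, so the same allele may leave prophase with hardly any synapsis.

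Does recombination below 10% rule out that rescue? Not unless it was measured after the same arrest. The score also makes matters worse. A nucleus with one Zip1 stretch can count the same as a fully synapsed one. Quite different alleles could then all look mild.

Would the controls warn me? No. Wild type would synapse and the null would not, exactly as expected. Only the hypomorphs would shift. I think that distortion is likely, although I cannot say how large it will be or whether ranks will change.

I would change the protocol before assigning classes. Base them on NDT80 versions of the strains, sampled through prophase at 18°C so that early exit is not mistaken for failed synapsis. Score the extent of linear Zip1 per nucleus as well as its presence. The 48-hour ndt80Δ result should be labelled only as synapsis capacity during prolonged arrest.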